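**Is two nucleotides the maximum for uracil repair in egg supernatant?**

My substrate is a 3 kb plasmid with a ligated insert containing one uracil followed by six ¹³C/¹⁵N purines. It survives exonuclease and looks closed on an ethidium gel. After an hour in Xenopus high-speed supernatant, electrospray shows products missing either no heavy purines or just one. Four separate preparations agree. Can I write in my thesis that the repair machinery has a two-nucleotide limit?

**Accepted answer**

Not yet. All four preparations are relaxed, as ligation leaves them, and that largely masks longer patches in this extract. On supercoiled DNA, expect perhaps two-thirds to exceed your limit, although that estimate rests on little evidence.

To check, give one aliquot gyrase plus ATP for around three hours at 37°C and mock-treat another. Phenol-extract and precipitate each. Confirm supercoiling with a chloroquine gel, since ethidium poorly distinguishes the two forms, then repair them side by side. Without that comparison, restrict your claim to relaxed DNA of this sequence.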